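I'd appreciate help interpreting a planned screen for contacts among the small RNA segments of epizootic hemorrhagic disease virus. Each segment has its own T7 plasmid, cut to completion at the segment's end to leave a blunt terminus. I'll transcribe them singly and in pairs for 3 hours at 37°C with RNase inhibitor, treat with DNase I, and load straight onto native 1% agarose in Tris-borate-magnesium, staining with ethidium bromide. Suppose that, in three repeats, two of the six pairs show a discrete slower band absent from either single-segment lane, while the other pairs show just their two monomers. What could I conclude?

On a native gel containing magnesium, RNAs that associate stably travel together and usually run more slowly than either partner. A band that requires both templates is what you would expect from such a complex. The single-segment lanes account for homodimers and alternative folds that each RNA forms alone, and DNase treatment makes leftover plasmid an unlikely source.

Could transcribing two templates together instead produce an overlong RNA that mimics a complex? Long T7 products arise mainly from uncut plasmid, from templates with 3′ overhangs, or from the polymerase extending an RNA that has folded back on itself. Complete digestion to blunt ends deals with the first two, and all three should also appear when the affected template is transcribed alone. Moreover, six pairs from four segments means that each template is tested with three partners, so a troublesome template, or a general effect of mixing, should not single out just two combinations. An artefact would have to be discrete, reproducible and dependent on a particular partner, which is too unlikely here to displace the simple reading.

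The four negative pairs also argue against indiscriminate sticking at the RNA concentrations reached during transcription. They do not exclude contacts that are too weak to survive electrophoresis, or that need a third segment or viral protein. Likewise, band position alone won't identify the contact sites or give an exact stoichiometry, and whether these contacts guide packaging in infected cells is a separate question.

You could conclude that those two pairs of segments selectively form RNA–RNA complexes in vitro, without viral proteins and most likely through intermolecular base pairing, while the other four pairs form no detectable stable complex under these conditions.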